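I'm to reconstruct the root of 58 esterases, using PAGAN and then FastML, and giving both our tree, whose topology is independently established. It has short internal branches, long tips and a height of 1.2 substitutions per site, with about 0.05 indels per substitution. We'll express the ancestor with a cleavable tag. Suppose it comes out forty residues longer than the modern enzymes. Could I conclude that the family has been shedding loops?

The usual objection would be a wrong phylogeny, but this one has independent support.

What I'm less sure of is using it to steer an approximate procedure, when I want just one piece of the output. A better input can improve most of what such a procedure produces and still spoil that piece. So I need to know how PAGAN behaves at the root in particular.

For divergent, gappy, star-like families such as mine, it behaves badly. The correct guide tree improves most of its ancestors but makes the deepest considerably worse. That's known only from simulation, and nobody has established why. Separately, most aligners give ancestors that are too long, probably because homologous residues get split into different columns, each of which can become an ancestral residue. I could end up describing the loss of loops that never existed.

So forty extra residues wouldn't establish anything, and I'll change the plan. Provided these proteins have one alignable domain, I'll use MAFFT L-INS-i (`--localpair --maxiterate 1000`), which recovers the deepest ancestors better than the phylogeny-aware programs do. I'll make a second alignment with PRANK and give it our tree, since PRANK benefits at every depth. If I keep a PAGAN run, it will build its own guide tree.

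Each alignment will go into FastML untrimmed, with our trusted tree, marginal reconstruction and likelihood-based indel inference. I'll mark as uncertain any loop on which the ancestors disagree, and pursue only those that both MAFFT and PRANK put at the root.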